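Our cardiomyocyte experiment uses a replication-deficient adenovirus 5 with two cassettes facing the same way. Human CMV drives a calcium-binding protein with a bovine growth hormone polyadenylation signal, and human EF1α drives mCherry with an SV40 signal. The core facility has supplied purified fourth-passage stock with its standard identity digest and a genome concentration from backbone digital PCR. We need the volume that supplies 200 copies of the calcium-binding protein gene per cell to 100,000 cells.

The second promoter is EF1α, which is unrelated to CMV, and that lets the ordinary dose calculation stand.

Backbone PCR counts genomes regardless of what their cassettes contain. If there are B genomes per microlitre and a fraction f carry the first gene, a volume V supplies B × f × V copies. Giving d copies to each of N cells therefore requires V = dN/(Bf).

The fraction f can collapse when related promoters flank that gene. Even human and simian CMV resemble each other enough to recombine as the virus grows, cutting out the DNA between them. This vector contains no such pair, and its polyadenylation signals differ too, so that route to deletion is absent. Any new construct deserves a check of its viral DNA, which is the purpose of the facility's routine digest.

Take f as 1, as usual. The requirement is 200 × 100,000 copies, so add V = 20,000,000/B microlitres, diluting first if that is too small to pipette accurately. Report the dose as genome copies applied per cell.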